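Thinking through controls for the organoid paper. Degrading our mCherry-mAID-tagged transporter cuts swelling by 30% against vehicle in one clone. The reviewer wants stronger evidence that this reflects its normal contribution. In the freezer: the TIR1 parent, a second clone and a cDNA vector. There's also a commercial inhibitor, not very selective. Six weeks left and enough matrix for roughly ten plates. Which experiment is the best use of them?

I'd run the TIR1 parent and both tagged clones side by side, each with vehicle and auxin. Your 30% is measured against a tagged baseline, and a fluorescent degron can partly impair a protein, shrinking the apparent effect of removing it. This tests whether that baseline is normal while also covering auxin side effects and clonal variation.

1. Thaw now and allow about two weeks for recovery, budgeting two plates of matrix for expansion.
2. Use one plate to confirm depletion in both clones and check that the mCherry is at the right membrane. Blot against the parent if you have an antibody.
3. Spend four plates on independent experiments from separate passages, with all six conditions on each and three or four wells per condition. Match starting organoid size and keep your original dose and timing.
4. Hold three plates for failures. Analyse area under the swelling curve, with each experiment as one replicate. Report the tagging cost (1 − vehicle-treated clone/vehicle-treated parent) beside each line's auxin effect (1 − auxin/vehicle).

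You want untreated clones that swell like the parent, no auxin effect in the parent, and a similar drop in both clones. In that case the mCherry can stay. If the untreated clones swell less, report that the 30% may underestimate the normal contribution, as it also could with incomplete depletion. Retagging with just mAID and HA might restore the baseline, but won't fit into six weeks.

I'd choose cDNA rescue only if the reviewer explicitly requires it, since it's slow and overexpression says little about normal contribution. Skip the inhibitor, whose effects would be hard to attribute.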